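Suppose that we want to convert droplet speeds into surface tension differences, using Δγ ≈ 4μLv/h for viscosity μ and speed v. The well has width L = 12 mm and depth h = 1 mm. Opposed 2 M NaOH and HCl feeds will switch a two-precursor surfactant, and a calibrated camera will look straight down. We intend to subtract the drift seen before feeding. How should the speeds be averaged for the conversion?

Perspective error is the usual worry in tracking, but the calibrated overhead view disposes of it.

Before averaging, notice that the subtraction treats all change after an intervention as the work of one mechanism. Delivering an agent can produce the same readout by other means, which inflates the estimate. In prime editing, bringing the DNA-nicking enzyme to a gene can reduce its protein without any edit, so converting protein loss into editing efficiency tends to give too high a figure.

Here the feeds do the delivering, and any speed they generate will be converted into a surfactant tension difference that may not exist. An average of 0.5 mm/s would yield about 0.02 mN/m, whatever caused it.

Molar acid and base can drive paired vortices in this layer without forming surfactant. Buoyancy is the suspected cause, and with feed densities of 1.08 and 1.03 g/mL it could approach 1 mm/s before dilution. Flow away from the base does not therefore justify a Marangoni formula.

First record runs with each precursor omitted, at unchanged depth and feed rate. Average velocity fields over about two minutes and compare them with the complete system, position by position. If they agree within run-to-run variation, report no detectable surfactant contribution to circulation, and do not convert that speed. Analyse clustering separately, since it can depend on the surfactant even when the vortices do not.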